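Molecules that travel equally far make one band, which usually takes the name of the one we expected.

Transcription starts can be mapped by withholding a nucleotide to halt the polymerase, then sizing the RNA. But the halt can leak, letting RNA from a later start reach the length predicted for an earlier one. The earlier start gets the credit.

Similarly, an antibody against glutamate chains detects both tubulin and an unidentified protein running between its two forms. The enzyme TTLL11 modifies this neighbour even when it binds microtubules poorly, so defective mutants look active. In both cases, position has been accepted as identity.

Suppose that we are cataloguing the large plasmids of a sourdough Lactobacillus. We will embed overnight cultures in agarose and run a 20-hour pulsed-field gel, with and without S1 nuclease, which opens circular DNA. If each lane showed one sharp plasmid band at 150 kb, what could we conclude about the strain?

Here too, position would be the only evidence. A linear plasmid enters both lanes, whereas a large circle can stay in the well until S1 opens it. Like the overextended RNA, it may then land where something else is expected. We would record one linear plasmid and miss the circle entirely.

Matching bands therefore give only a minimum count. Report "at least one plasmid of about 150 kb, possibly linear; a co-migrating plasmid cannot be excluded."

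To go further, sequence the genome, design a probe unique to each replicon, and blot both lanes, including the wells. A retained circle's signal moves from the well to the band after S1. Because some circles band even without S1, also test apparent linearity by cutting once, far from the putative ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones.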